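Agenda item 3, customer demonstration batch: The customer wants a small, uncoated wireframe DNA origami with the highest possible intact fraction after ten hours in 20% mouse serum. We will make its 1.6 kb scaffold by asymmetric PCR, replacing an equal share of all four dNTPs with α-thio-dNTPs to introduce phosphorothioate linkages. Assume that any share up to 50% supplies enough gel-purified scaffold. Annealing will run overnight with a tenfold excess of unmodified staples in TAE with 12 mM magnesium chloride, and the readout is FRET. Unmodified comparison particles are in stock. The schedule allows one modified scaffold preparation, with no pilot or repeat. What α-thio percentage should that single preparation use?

Phosphorothioate protection works best on short synthetic strands, where sulfur can be placed at every vulnerable linkage and no large structure has to fold. My particle has neither advantage. The polymerase will scatter substitutions along the scaffold, and every staple will remain ordinary DNA, with exposed ends and cleavable linkages. Even a heavily modified scaffold therefore leaves half the structure without direct protection, which caps what I can gain.

Stereochemistry matters too. Chemical synthesis gives a mixture of isomers, whereas a polymerase makes only Rp linkages, which the main serum 3′ exonuclease activity can still cleave. I expect some slowing of endonuclease attack on the scaffold, but I cannot assume that protection keeps rising in proportion to sulfur content.

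The cost, meanwhile, does keep rising. Each substitution slightly weakens the duplex, and a wireframe depends on many short binding domains. At 50%, a sixteen-base domain could carry about eight substitutions and lose several degrees of melting temperature, with some domains faring worse by chance. Overnight annealing, 12 mM magnesium and excess staples favour assembly, but they will not hold weak domains together in warm serum once nicking begins. Heavy substitution thus risks both poorer folding and earlier collapse. At 15%, that domain carries about two substitutions, a small penalty, while the scaffold still gains up to roughly 240 modified linkages. At just a few percent, I would expect little benefit.

Yield is assured, so it does not influence my choice, and the unmodified comparison is already available. FRET does need care, because normalising each sample to its own starting value could hide a batch that folded badly.

I will use 15% α-thio-dNTPs. I am moderately confident that a low share will beat 50%, though the exact optimum is a judgement and the gain may be modest. Before adding serum, I will compare starting FRET with the stock particles so that any incomplete folding counts against the reported intact fraction.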